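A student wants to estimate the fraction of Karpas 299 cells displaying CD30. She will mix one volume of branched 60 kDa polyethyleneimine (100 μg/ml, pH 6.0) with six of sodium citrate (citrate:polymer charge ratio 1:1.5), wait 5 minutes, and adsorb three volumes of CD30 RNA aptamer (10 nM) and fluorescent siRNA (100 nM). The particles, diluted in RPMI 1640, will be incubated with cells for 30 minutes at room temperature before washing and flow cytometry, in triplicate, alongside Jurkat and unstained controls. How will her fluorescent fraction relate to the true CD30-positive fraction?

The ten-volume mixture contains 10 μg/ml polyethyleneimine, or roughly 170 nM chains and 230 μM nitrogen, with 3 nM aptamer and 30 nM siRNA. A particle around 100 nm across might hold roughly a thousand chains, giving it some twenty aptamers and two hundred labelled siRNAs. Tens of bound particles could then make a cell detectable, a small demand against the abundant CD30 on Karpas 299.

One concern is that RPMI, at roughly 150 mM salt, screens charges and could clump or loosen the particles. However, each RNA is held by many contacts with a large polymer, and such complexes ordinarily survive physiological salt. Dilution also slows collisions: at roughly a billion particles per millilitre, even perfectly sticky particles need minutes to pair, so half an hour would produce mostly small clusters. This could change brightness, but lowering the positive fraction would require losing most of the signal.

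A more substantial concern is binding through charge. RNA supplies only about 1.4 μM phosphate, a nitrogen-to-phosphate ratio near 170, so it neutralises almost nothing. Citrate does most of that work, nominally offsetting two thirds of the polymer charge, and only part of the nitrogen is protonated at medium pH. Some citrate will exchange away on dilution, so residual sticking is plausible. Its effect on this estimate is limited, because Karpas 299 is almost uniformly CD30-positive and offers very few negative cells to mislabel. The CD30-negative Jurkat cells will show directly how much sticking occurs.

Her fluorescent fraction should therefore be high and close to the true fraction, which is likely near 100%, with perhaps a few dim cells missed. She should set the gate against particle-treated Jurkat cells. If those are comparably bright, the numerical agreement would not demonstrate CD30 recognition, and she should reduce the polymer-to-RNA ratio or use an anti-CD30 antibody.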